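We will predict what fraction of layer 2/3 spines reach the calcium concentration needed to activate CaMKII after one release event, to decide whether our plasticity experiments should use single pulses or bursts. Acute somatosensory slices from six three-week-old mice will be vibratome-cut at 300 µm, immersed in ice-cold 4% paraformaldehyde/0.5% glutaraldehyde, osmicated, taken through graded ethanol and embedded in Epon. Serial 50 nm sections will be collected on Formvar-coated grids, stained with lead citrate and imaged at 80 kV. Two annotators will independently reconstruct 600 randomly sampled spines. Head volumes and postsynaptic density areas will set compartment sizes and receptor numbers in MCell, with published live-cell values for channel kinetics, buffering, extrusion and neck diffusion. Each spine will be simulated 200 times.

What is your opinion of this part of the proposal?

The quantity we want is a concentration, so we are dividing calcium entry by spine volume and comparing the result with a threshold. Serial electron microscopy is excellent for connectivity and relative size, where modest changes in scale do little harm. Our simulation needs something stricter, namely that dimensions in resin equal dimensions in life.

Spine heads are soft and mostly water, and aldehyde fixation, ethanol dehydration and embedding can shrink them. As a rough illustration, losing 10 to 15 percent in each direction removes about 25 to 40 percent of the volume. The same influx would then give roughly 1.4 to 1.6 times the concentration. Many spines could cross the threshold artificially, making single pulses look sufficient when living spines need bursts.

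Might the error cancel because postsynaptic densities shrink too, giving us fewer receptors? It could partly, but area falls more slowly than volume, and a dense protein scaffold need not contract like watery cytoplasm, though results differ between labs on whether heads shrink while their densities keep their size. If our receptor densities come from fixed tissue, there may be no cancellation. Live-cell kinetics and buffer concentrations do not help, since we would be placing them in undersized compartments.

Other concerns weigh less. Distorted necks would alter calcium escape, but we take neck diffusion from live measurements. Sections of 50 nm sample a typical head several times, which is adequate. Slicing and cold immersion can disturb spines, adding uncertainty about the size and even the direction of the change, so a borrowed shrinkage factor would be unreliable. Agreement between annotators cannot reveal any of this, because both see the same processed tissue.

I am fairly confident that uncorrected geometry risks overstating the responding fraction, though I am unsure by how much. We should make one change, calibrating the reconstructed dimensions against live super-resolution measurements of layer 2/3 spine heads in matched slices and running the model across that calibration's uncertainty. We would then choose single pulses only if they remain sufficient throughout that range.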